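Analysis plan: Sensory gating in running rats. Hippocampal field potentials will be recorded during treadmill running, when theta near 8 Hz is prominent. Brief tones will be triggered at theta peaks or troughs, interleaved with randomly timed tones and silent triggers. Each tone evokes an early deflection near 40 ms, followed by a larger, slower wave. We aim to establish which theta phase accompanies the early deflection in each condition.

Phase will come from the endpoint-corrected Hilbert transform, applied to unfiltered segments that stop at tone onset or at the early deflection. We will Fourier transform each segment, zero negative frequencies, double positive frequencies, and multiply by a causal filter's complex response (6 to 10 Hz for 8 Hz theta). After inversion, the last sample supplies the angle.

A zero-phase filter could carry the large later wave back into this estimate, making opposed conditions appear to coincide even when their onset phases are right. Convergence will therefore not count as a triggering failure. Accuracy will be scored only at onset, from the angle and length of the mean of exp(i × error), with error in radians.

The effect's size in rats is uncertain, and it should be smaller if theta dwarfs the response. We will add the mean response to random tones onto silent trials and run both estimators. Zero-phase convergence there would require no theta reset. Because causal estimates lag, retained separation will not be taken to exclude resetting.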